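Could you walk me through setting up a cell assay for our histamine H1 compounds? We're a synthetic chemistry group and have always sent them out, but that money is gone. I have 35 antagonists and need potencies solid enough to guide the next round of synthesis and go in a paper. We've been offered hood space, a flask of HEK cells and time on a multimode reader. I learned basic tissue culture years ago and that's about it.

I'd use transient human H1 expression with an IP-One HTRF kit, provided the reader supports HTRF. It measures a stable product of H1 signalling, needs no injectors and suits slowly binding antagonists.

Buy a sequence-verified H1 plasmid, grow the cells in DMEM with 10% FBS, test for mycoplasma and freeze stocks. Transfect with a lipid reagent, then next day seed about 15,000 cells per well in white 384-well plates. The following day, run histamine from 1 nM to 100 µM for an hour in the kit's lithium buffer, including untransfected cells.

Once that curve is reproducible, preincubate compounds for 30 to 60 minutes, then add histamine at its EC80. Use ten half-log concentrations in duplicate, with DMSO constant at 0.5% or less. Put a histamine curve and mepyramine, which should give low nanomolar affinity, on every plate. Convert signals to IP1 concentrations before fitting, and report mean pIC50 with its error from three independent days. Run Schild analysis on the leads, and include a few previously outsourced compounds to connect the datasets.

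NFAT-luciferase is cheaper and needs only luminescence, but requires a toxicity counterscreen. Fluo-4 calcium is quick if you have injectors, though slow antagonists can look insurmountable. Allow two to three months, and ask a cell biologist to watch your first transfection.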